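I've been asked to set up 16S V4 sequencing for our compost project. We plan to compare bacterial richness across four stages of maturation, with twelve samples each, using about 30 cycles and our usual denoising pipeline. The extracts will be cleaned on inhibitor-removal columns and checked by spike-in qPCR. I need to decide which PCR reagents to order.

Humic inhibitors are the obvious worry, but the columns and spike-in check cover them.

My instinct is to buy whatever is advertised as most accurate. Accurate in what respect, though? When a process can fail in two ways, a score for one failure needn't tell me anything about the other, which may be harder to repair.

The advertised number is about misincorporation, most of which my denoiser will handle. Compost is full of related 16S genes, so aborted strands can finish on the wrong one. Chimera callers catch only some of the resulting hybrids, and I'd count the survivors as extra richness.

So I can't use fidelity as a guide to chimera rate. I'll order small packs of AccuPrime and KAPA HiFi, both promising on the little evidence available, and try them on a mock community and compost extracts at 20, 25 and 30 cycles. I'll count mock chimeras against the known references, calculate denoised base errors separately, and watch KAPA for low yield and primer dimers. The bulk order waits for those numbers.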